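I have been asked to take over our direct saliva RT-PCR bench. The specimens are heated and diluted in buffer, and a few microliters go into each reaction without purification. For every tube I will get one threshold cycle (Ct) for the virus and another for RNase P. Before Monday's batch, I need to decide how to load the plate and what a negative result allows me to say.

I must resist giving each tube a last mix, since resuspended particles can raise Ct and erase a positive. Once buffered, the tubes will stand for at least five minutes, and I'll sample only the liquid above the sediment.

Even so, viral signal can vanish while RNase P behaves normally, so a negative cannot exclude infection. Suspicious ones will need extraction or a swab.

Findings elsewhere are inconsistent, so I'll first spike individual negative salivas with inactivated virus and see whether settled aliquots are detected more reliably than mixed ones.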